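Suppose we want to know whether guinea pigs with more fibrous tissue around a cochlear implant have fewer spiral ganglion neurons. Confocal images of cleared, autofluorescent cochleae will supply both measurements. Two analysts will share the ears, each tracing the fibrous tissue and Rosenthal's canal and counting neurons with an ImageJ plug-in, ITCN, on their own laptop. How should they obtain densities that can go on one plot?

Begin with how a density arises. If a person would count N neurons in canal area A, the software reports k × N, giving a density of k × N / A. Differences between ears therefore reflect k as well as biology.

In these images, k depends on the download. It averages about 1.6 for the ImageJ-website ITCN, which displays no threshold setting, and near 1 for the UC Santa Barbara ITCN at threshold 0.1. If the laptops differ, equivalent ears can appear about 60% apart. Should one analyst receive more of the fibrotic ears, that gap could create or conceal a relationship with fibrosis.

Sharing the overcounting version would merely rescale the plot if k were constant, but its excess varies between turns, so cancellation isn't assured.

It follows that k should be brought near 1 at the outset. Establish each laptop's version and threshold, put both on the Santa Barbara version at 0.1, and recount any ears processed otherwise. Because the agreement holds for whole-cochlea averages, plot those against fibrous tissue growth.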